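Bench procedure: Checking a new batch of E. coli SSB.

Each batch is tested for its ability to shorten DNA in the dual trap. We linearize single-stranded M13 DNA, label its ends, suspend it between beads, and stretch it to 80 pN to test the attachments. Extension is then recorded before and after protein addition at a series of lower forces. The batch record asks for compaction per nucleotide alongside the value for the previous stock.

1. Divide the extension lost at each force by the nucleotide count, and enter that as compaction. This is valid because only one strand is present.

2. Apply no load-sharing correction. That concern belongs to overstretched duplexes, where protein can fasten the loose strand to the loaded one and shorten the tether by around 0.05 nm/nt at 80 pN merely by dividing the tension. Our M13 starts without a complement.

3. Compare stocks at identical force, buffer and protein concentration, because each affects how much DNA is wrapped.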